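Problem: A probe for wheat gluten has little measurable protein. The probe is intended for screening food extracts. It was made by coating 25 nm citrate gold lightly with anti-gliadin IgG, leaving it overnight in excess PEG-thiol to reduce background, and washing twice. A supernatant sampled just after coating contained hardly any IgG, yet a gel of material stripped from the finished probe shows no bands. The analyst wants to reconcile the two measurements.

Likely cause: Both readings may be correct. The first describes binding before PEG-thiol arrived. Prolonged exposure to excess thiol probably pushes adsorbed IgG off, however lightly the gold was coated, and washing discards it.

Confirmation: Assay the supernatant from the overnight step for IgG. Do this before blaming the extraction, but keep an open mind, because the effect has not appeared consistently across laboratories.

Remedy: Bond the antibody to gold through a sulfur-bearing PEG linker. Incubate one part IgG with 2.5 molar parts of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline (pH 8.6, 4 °C, overnight). Add roughly ten modified antibodies per fresh particle, wait two hours in the cold, and then backfill and wash. Plan on keeping about five.

Verification: Release the protein with DTT and SDS (95 °C, 15 minutes), remove the gold, and compare gel bands with PEGylated and native standards. Five IgGs per particle corresponds to about 1.2 µg from 10¹² particles. Measure every finished lot this way, since early depletion cannot reveal later losses.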